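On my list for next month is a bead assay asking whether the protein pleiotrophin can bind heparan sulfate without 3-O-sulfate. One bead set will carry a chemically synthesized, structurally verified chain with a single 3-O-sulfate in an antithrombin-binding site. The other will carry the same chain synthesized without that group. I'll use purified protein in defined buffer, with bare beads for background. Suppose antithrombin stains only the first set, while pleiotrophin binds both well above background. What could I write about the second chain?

I need to think about what my evidence for absence would be. A negative antithrombin stain is poor evidence in material from cells. Human HCT-116 cells lacking the sulfating enzyme HS3ST1 stain at background, yet retain most of the 3-O-sulfated heparan sulfate that mass spectrometry measures. With chains from those cells, I'd have to quantify the structures or restrict my statement to that enzyme's products.

My second chain, though, is built without the group, and its structure is already verified. The assay contains no cells that could express an overlooked enzyme and no serum that could bring in other chains. I know that 3-O-sulfate is missing from how the material was made and characterized, so I'm not asking the stain to prove it.

I can therefore use the ordinary analysis. I'll load the two bead sets equally, titrate pleiotrophin, subtract the bare-bead signal and compare the curves. If both sets bind as supposed, I'll write that pleiotrophin binds this chain without needing 3-O-sulfate.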